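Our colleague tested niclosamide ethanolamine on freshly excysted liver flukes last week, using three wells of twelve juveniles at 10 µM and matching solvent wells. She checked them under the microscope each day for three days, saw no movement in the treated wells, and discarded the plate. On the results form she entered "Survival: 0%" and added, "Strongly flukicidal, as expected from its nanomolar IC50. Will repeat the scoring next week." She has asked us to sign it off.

The form needs correcting first. Her observations establish that the compound stops movement, but salicylanilides can hold juveniles completely still for days without killing them. This can happen even around a thousand times above the motility IC50, so nanomolar potency lends the claim no support.

The entry should read: "Moving at 72 hours: 0 of 36. Survival: not determined. The compound inhibits motility." A box asking for a percentage does not justify supplying one, and no dependable conversion from immobility to death exists.

Her planned repeat would leave the same question open unless it ends with a viability test. After the last observation, she should rinse the juveniles three times with phosphate-buffered saline at 37°C and incubate them in 0.5 µg/mL fluorescein diacetate plus 4 µg/mL propidium iodide for 20 minutes, at 37°C and protected from light. Solvent controls must fluoresce green, and susceptible flukes given 40 µM triclabendazole for 72 hours must fluoresce red. She can then report the percentage that are green alone, noting doubtful individuals separately. "Flukicidal" must wait for confirmed deaths.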